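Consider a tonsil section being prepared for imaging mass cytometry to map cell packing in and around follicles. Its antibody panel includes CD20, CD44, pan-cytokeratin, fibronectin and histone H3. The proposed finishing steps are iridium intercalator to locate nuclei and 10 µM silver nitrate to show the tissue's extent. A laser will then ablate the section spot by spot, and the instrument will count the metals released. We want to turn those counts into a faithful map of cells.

The detector counts metal regardless of how it arrived. Silver applied after iridium can create flakes containing both, even at this dilution. If F is the amount of flake in a pixel, a simple model is:

Iridium = nuclear signal + aF

Silver = tissue signal + bF

Here a and b are positive contributions per unit of flake. If flakes vary independently of the true signals, they add ab × Var(F) to the covariance between channels. Averaging within cells retains this shared term, so the metals can correlate without a biological cause.

Discarding silver removes the second equation but leaves aF in the first, where it can mimic nuclei. Its size is not established, so there is no standard amount to subtract. Overlaying both metals with H3 helps expose it.

We therefore make F zero by omitting silver during staining. The outline must then come from antibodies that jointly cover the tissue. Because their brightness differs, rescale CD20, CD44, pan-cytokeratin and fibronectin as (intensity − low)/(high − low), using their respective 0.5th and 99.5th percentiles. Clip to between zero and one, average those that stain well, and segment with iridium marking nuclei.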